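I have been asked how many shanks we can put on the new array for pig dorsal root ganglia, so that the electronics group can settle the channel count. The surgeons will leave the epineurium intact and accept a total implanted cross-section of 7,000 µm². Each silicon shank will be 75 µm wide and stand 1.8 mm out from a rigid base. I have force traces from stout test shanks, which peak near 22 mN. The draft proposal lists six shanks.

A puncture force only gives me a thickness once I know how the tip is restrained, and a rounded, mobile ganglion may barely restrain it. The point can slide, or catch and then move with the tissue. I therefore need the fixed-free buckling condition, K = 2, before I count anything.

The minimum thickness is t = [12F(KL)²/(π²Ew)]^(1/3). With F = 22 mN, L = 1.8 mm, w = 75 µm and E = 169 GPa, I get about 30 µm. Each shank then occupies roughly 2,260 µm², so three fit. The customary pinned tip, K = 0.7, gives 15 µm and allows six, but each would have an eighth of the stiffness required.

Three is only a ceiling. I still have to update F for the new thickness and add a margin for scatter and fabrication. Doubling the design load, for instance, means 38 µm and two shanks.

I will provisionally report two. Reliability right at the calculated limit is untested, so I want filmed insertions into fresh ganglia before we fix the channel count.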